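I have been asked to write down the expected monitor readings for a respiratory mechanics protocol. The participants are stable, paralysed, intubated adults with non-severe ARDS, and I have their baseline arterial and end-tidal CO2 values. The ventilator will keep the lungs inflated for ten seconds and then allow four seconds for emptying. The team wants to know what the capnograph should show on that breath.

Ten seconds at end-inspiration, followed by four of expiration, makes this an unusual breath. Alveolar gas can mix and approach venous PCO2, and slow units can empty, so essentially the whole average gap disappears. If I carried the baseline gap forward as fixed dead-space dilution, I could predict 5 mm Hg or more too low. For that first exhalation I will write arterial PCO2 plus 1–2 mm Hg, with a standard deviation near 3. Evidence is limited, so I will check against blood drawn just before the pause.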